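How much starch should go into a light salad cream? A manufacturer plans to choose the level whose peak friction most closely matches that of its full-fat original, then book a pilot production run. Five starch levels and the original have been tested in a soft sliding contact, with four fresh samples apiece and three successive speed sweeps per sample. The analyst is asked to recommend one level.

Each measured peak equals the intact peak minus a loss, L, apparently caused by sliding releasing an oil film. Hence, measured mismatch = intact mismatch − (L_candidate − L_original). Because losses vary with recipe, pooled or late sweeps can select the wrong starch level.

Both losses should be smallest initially. Average each recipe's four first-sweep peaks, then choose the candidate nearest the original. Average each later sweep separately to gauge shear stability, since L has no established size. Confirm by tasting, because matching friction does not guarantee matching mouthfeel.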